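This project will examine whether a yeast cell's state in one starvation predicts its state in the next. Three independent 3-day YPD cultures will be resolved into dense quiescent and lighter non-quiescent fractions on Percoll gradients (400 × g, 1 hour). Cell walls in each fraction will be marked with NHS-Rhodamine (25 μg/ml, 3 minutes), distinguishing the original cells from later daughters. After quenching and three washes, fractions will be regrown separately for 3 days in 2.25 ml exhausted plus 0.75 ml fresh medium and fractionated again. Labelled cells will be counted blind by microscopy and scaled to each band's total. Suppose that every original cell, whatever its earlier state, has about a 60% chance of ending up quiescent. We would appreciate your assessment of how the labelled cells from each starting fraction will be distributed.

I first need to know whether the label still identifies the original cells after three days. NHS-Rhodamine attaches covalently to wall proteins, and budding yeast builds the daughter's wall largely from new material. Mothers should therefore stay bright while daughters are essentially unlabelled. Some fading is likely, but it would have to hide cells preferentially in one band to distort the split, and a quarter volume of fresh medium allows only limited growth and wall remodelling.

Next I wonder about unequal proliferation. The two starting fractions may produce different numbers of daughters, and those daughters may favour one band. That could substantially change the percentage of each band that is labelled. However, multiplying that percentage by the band's total recovers the number of original cells, so the planned scaling removes this effect.

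I also consider whether cells could just retain their old density because they died or never resumed growth. That would look like memory, particularly among non-quiescent cells. But the stated assumption gives every original cell the same chance of ending up quiescent, which excludes a sizeable stuck population, and the fresh nutrients give cells the opportunity to leave their earlier state. Brief labelling and washed-out Percoll should not appreciably alter their density.

I therefore expect about 60% of the recovered labelled cells in the dense quiescent band and 40% in the lighter band, for both starting fractions. The labelled share within each band may differ, but the scaled distributions should match, showing that the first state does not predict the second.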